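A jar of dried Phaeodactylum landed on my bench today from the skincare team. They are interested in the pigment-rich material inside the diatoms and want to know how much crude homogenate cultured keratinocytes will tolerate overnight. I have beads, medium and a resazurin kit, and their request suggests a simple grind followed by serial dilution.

If I grind it as supplied, leftovers from the algal growth medium will dissolve into my homogenate, where no spin can remove them. My limit could come out many times too low. I'll first give the unbroken cells two gentle washes in isotonic medium at 10% w/v, pelleting slowly each time, and only then refill and grind. I can't be sure salts are to blame or predict the gain for keratinocytes. I'll therefore run unwashed homogenate and the wash liquids at equivalent doses overnight too, and make sure I haven't rinsed away the pigment and protein.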